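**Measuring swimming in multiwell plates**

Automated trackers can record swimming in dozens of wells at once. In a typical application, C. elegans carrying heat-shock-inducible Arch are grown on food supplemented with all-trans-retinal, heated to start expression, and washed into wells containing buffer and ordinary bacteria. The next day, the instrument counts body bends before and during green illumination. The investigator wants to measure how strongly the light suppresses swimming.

Delay the wash until 24 hours after induction, keeping the worms on food with 500 µM retinal meanwhile. Earlier feeding alone gives essentially no paralysis, because free retinal apparently runs short in about 6 hours and Arch needs about 12 to become fully effective. Retinal must be available while the protein is present. Existing Arch loads in about 3 hours and then works for at least a day unsupplemented. These timings are only lightly supported, so include continuously fed and never-fed wells, and retest unresponsive worms after 3 hours of retinal.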